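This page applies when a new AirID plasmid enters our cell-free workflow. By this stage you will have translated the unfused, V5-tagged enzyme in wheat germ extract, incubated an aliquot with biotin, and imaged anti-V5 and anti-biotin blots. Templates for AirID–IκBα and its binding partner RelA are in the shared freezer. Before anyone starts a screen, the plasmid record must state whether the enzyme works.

1. Record expression from the V5 blot, but draw no conclusion from a missing biotin band. Unlike BioID and TurboID, free AirID does not detectably label itself when active.
2. Incubate the enzyme with biotin, ATP and an AviTagged protein of another size, including a no-enzyme control. Labelling of that protein proves catalysis, though wild-type BirA would also pass.
3. Mix AirID–IκBα with RelA for one hour at 26 °C to allow binding. Add 500 nM biotin for three hours, then blot. Score RelA, because its labelling shows transfer to a neighbour. The fusion may be labelled too, so make sure the two resolve, or immunoprecipitate RelA after denaturation.
4. Run free AirID, a non-binding protein and a no-template reaction as controls. These expose nonspecific labelling and the extract's own biotinylated proteins.
5. Approve the plasmid if both targets are labelled above their controls. If only the AviTag is labelled, examine binding, fusion orientation and lysine access. If neither is, check the enzyme, biotin and ATP.
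6. Save a long exposure, since the limited evidence does not exclude trace self-labelling.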